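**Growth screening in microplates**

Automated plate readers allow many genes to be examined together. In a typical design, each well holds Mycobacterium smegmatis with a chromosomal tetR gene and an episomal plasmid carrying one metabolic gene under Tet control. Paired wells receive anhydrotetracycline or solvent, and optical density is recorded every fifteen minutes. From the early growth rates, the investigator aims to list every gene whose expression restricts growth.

These curves can miss inhibitors, because even abundant inducer may leave enough repression to keep protein below its inhibitory level. Therefore, also transform every plasmid into cells lacking TetR, and divide its colonies per microgram by the empty vector's. Reproducible ratios below about 0.01 indicate inhibition, provided the same DNA transforms uninduced TetR cells normally. Tenfold reductions mean little. The cutoff is provisional and should be checked against replicate scatter. A positive in either assay counts, while a negative requires normal induced growth plus normal transformation and growth without TetR.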